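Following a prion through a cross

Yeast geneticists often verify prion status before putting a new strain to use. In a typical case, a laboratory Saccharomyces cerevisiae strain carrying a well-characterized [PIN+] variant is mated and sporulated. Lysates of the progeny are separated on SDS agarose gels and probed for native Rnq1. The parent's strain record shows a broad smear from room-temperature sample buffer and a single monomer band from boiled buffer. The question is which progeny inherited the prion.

The parent's record shows that these polymers enter the gel without heating and dissolve when boiled. That settles how to read the blot. With an uncharacterized domain, amyloid may resist boiling or migrate only afterward, and a smear in either a heated or an unheated aliquot must count. Here the progeny inherit the same protein and variant, so the customary reading applies. Incubate lysates in 1% SDS for about 7 minutes at room temperature and run them beside [PIN+] and [pin-] controls. A smear indicates inheritance, while monomer alone means no prion was detected.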